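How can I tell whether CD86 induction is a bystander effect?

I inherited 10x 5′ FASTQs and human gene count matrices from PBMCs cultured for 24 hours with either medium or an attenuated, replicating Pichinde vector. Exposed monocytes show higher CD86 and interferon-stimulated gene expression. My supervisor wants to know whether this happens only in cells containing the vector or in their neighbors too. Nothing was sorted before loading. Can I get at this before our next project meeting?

You very probably can, because the label you need should already be in your FASTQs. Pichinde RNAs have no poly(A) tails, so people often assume that they must repeat the experiment with virus-specific primers. In fact, the standard oligo-dT primer captures these RNAs well, possibly through internal priming. Your matrices omit them because a human reference has no vector genes to count. Splitting cells by interferon score would be circular, since that is the response you want to explain.

1. Keep the existing libraries and check their depth. Aim for at least 30,000 reads per cell.
2. Add the vector's NP, GP, L, Z and transgene coding sequences to the human FASTA, with matching gene annotations in the GTF. Rebuild the reference and realign everything, including the medium controls.
3. Label a cell positive if it has a count for any vector gene. Calculate positive cells divided by total cells for each donor and type. Report depth-normalized NP among positives separately, since load need not follow frequency.
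4. Confirm that controls are negative and that signal concentrates in monocytes and dendritic cells. Near a multiplicity of one, expect about a third of monocytes. The overall fraction will be much lower because PBMCs are mostly lymphocytes, and rare dendritic subsets may be too sparse without HLA-DR enrichment.
5. Inspect lymphocytes and empty droplets from exposed samples for ambient vector RNA, which medium controls cannot reveal. Raise the threshold if that background is appreciable.
6. Within each donor's monocytes, compare CD86 and interferon-stimulated genes among positive, exposed negative and control cells.

Similar induction in both exposed groups supports a bystander effect, while extra induction in positives points to a response associated with the vector's presence. Word the conclusion cautiously. Absolute sensitivity is unknown, so negatives may include missed infections, and detecting RNA does not prove productive infection.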